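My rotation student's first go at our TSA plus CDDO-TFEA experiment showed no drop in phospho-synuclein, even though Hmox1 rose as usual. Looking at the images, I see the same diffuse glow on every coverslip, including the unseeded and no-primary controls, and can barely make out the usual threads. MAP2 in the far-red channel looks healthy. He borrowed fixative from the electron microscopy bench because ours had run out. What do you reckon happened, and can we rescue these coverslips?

The borrowed fixative almost certainly contained glutaraldehyde. It causes broad autofluorescence, strongest in green and weaker in far-red, which fits the glowing no-primary controls and readable MAP2. Check the bottle's recipe and, if you have one, image a fixed but unstained coverslip. Glow there would rule out the secondary antibody.

Rescue is worth trying on one seeded vehicle coverslip and one unseeded control first:

- Soak them off in PBS if mounted. Treat with fresh sodium borohydride at 1 mg/mL in PBS, three times for 10 minutes, then wash thoroughly. It releases hydrogen, so use open dishes in a hood and keep the coverslips submerged. Glycine alone won't remove much existing fluorescence.
- Reblock and restain for phospho-synuclein. Use far-red on any unstained spares. Where MAP2 already occupies that channel, try a bright red secondary such as Alexa Fluor 594.
- If background persists, try spectral unmixing with a no-primary coverslip as the reference.

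If threads stand out clearly and the unseeded control is dark, process the rest together. Glutaraldehyde can also mask epitopes, so I'd treat rescued counts as provisional and repeat with 4% paraformaldehyde for 15 minutes.

For now, this run can't tell you whether phospho-synuclein fell, because the background could swamp any difference. Do tell him that the Hmox1 induction and healthy MAP2 suggest his culture work and CDDO-TFEA dosing went well.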